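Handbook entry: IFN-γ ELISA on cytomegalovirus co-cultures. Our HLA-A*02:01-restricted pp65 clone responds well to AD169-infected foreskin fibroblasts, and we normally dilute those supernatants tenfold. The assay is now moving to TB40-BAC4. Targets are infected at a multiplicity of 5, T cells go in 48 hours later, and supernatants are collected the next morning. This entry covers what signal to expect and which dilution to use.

The usual approach scales down the AD169 response, but that response probably depends on unusually abundant pp65.

1. Assay TB40-BAC4 supernatants undiluted, because release can be at background in this design, even after IFN-γ pretreatment. US2, US3 and US6 are absent, but US11 appears sufficient when pp65 is scarcer.
2. Include uninfected, peptide-loaded and AD169-infected targets, and stain for IE-1, to exclude failed effectors or infection.
3. Pilot timing, dose and effectors separately, because results differ between labs. Engineered T cells present from infection onward can respond to clinical-like strains.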